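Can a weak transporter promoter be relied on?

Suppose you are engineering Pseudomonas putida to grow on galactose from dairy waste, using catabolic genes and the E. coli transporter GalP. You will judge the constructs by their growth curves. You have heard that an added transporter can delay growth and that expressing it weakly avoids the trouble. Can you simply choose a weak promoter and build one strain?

Turning expression down might help, but it is too uncertain to build your only strain around. Test omission first.

In P. taiwanensis with a xylose isomerase pathway and XylE, adding araE brings long, unequal lags on arabinose and selects mutants that have disabled it. Keeping to one copy with the native promoter does not prevent this, whereas integrating just araCBAD does. Other labs' results are mixed, and whether the lesson carries over to GalP in your host needs checking.

Build the catabolic cassette with and without galP. Run at least two clones of each together at your intended galactose concentration for as long as a week, scoring onset apart from growth rate. Do not substitute a glucose test.

If only the galP clones stall, drop the gene. If both versions struggle, check enzyme activity as well as uptake, since insufficient catabolism also makes pathways fail. Should uptake turn out to be limiting, a series of weak promoters may be worth trying. Begin with the transporter-free design, and add galP only where it measurably improves growth.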